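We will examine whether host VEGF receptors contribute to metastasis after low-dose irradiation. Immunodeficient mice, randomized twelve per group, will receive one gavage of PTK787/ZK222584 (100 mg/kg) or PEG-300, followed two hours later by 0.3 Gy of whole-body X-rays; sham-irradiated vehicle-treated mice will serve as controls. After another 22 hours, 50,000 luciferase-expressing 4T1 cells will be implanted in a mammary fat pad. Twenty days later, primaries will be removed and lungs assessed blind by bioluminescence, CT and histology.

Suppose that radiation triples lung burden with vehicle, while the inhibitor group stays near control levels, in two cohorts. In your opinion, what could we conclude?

I start with what each cell encounters. Host endothelium is irradiated two hours after gavage, when drug levels should be high. The 4T1 cells arrive 22 hours later and are never irradiated, so the radiation effect must pass through the host.

Could enough drug remain to suppress the tumour directly? PTK787 is a reversible inhibitor with a half-life in mice of roughly a few hours at most, so by implantation I expect only a few percent of peak levels or less. To mimic protection, that fading residue would have to cut lung burden by about two thirds twenty days later. Yet the new implant is days from depending on new vessels and shedding many cells, and antitumour effects of this drug generally need repeated dosing. I find that explanation unlikely. An inhibitor-plus-sham group would formally exclude a lasting effect on baseline metastasis, and similar primary weights would also be reassuring.

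My other question is which receptors the drug blocks. At this dose it may also inhibit PDGF receptors and c-Kit. It is most potent against VEGF receptors, so they remain the leading explanation, although the experiment cannot identify the receptor subtype or responding cell.

I would conclude that 0.3 Gy makes the host more permissive to 4T1 metastasis, and that this requires PTK787-sensitive signalling around the time of irradiation, most likely through host VEGF receptors. Primary weights would help show whether this reflects faster tumour growth or greater spread, and a selective VEGFR2-blocking approach would sharpen the attribution.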